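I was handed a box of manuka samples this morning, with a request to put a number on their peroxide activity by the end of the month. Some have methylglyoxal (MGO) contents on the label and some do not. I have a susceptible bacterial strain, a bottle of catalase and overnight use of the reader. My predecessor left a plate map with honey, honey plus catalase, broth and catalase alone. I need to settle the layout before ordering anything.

What would that map actually tell me? It gives the inhibition that catalase removes, which equals peroxide activity only if the enzyme leaves everything else alone. But catalase can partly rescue cells from MGO too. I could report a healthy peroxide share for a honey that makes hardly any, and even a peroxide-spike control would look perfect.

So I need MGO on order. I'll put it into artificial honey at the labelled contents, and cover the unlabelled jars with 200, 600 and 1,500 mg/kg. These get exactly the same treatment as the samples: 1–32% w/v, with and without catalase. Untreated, catalase-only and sugar-only wells go in too, even if that means more plates.

I'll find the smallest catalase dose that clears a spike in honey, and run the same mass of albumin alongside. Why the rescue happens is unsettled, but if albumin does it as well, I'll suspect binding.

With about 1,000 cells/mL, I expect delays around 1–4% and no growth by roughly 8–16%, so extra doses belong at the low end. The effect is mostly a longer lag, which final density would hide. I'll record the full 24 hours and interpolate the time to 10% of the untreated blank-corrected maximum. Anything that never gets there is logged as over 24 hours and stays out of my sums.

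Each delay, D, is measured from broth with the same catalase treatment. For every dose I need P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase). I'll give the share as roughly (P − R)/D(honey) to P/D(honey). A negligible R lets me simply subtract. If P doesn't beat R beyond replicate error, I'll write that peroxide was not demonstrated.

I'm assuming that delays add and that artificial honey is a fair stand-in. The adjustment hasn't been validated, so I'll also measure peroxide in the dilutions. I'll call the rest non-peroxide, since it needn't all be MGO. If growth turns out all-or-nothing, I'll switch to minimum inhibitory concentrations.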